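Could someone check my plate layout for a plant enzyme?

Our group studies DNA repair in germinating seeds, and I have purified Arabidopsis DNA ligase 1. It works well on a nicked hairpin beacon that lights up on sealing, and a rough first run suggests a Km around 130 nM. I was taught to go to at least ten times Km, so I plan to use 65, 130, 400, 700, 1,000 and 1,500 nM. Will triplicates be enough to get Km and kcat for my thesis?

Triplicates are fine, but four of your six concentrations may be too high for the reporter. Concentrated beacon can brighten with a delay, which makes ligation appear slower as you add DNA. Replication won't remove that error. An ordinary fit would be expected to underestimate both constants, and an inhibition term would blame your enzyme for an artefact.

Move the main series to 11, 22, 45, 75, 110, 150, 190 and 225 nM, even though it ends just short of twice your Km. Begin with about 1 nM ligase and saturating ATP, using less enzyme if the lowest wells run out too soon.

Next, find your own upper limit with wells at 300, 600 and 1,200 nM. Trouble may begin at roughly 300 nM, but that figure has little evidence behind it and may not transfer to your system. View the curves before fitting anything, and cut off comfortably below the first concentration that lags or slows.

On the same plate, dilute both nicked beacon and a sealed version built with one continuous strand in place of the two short ones. The nicked form glows appreciably, so subtract its calibration slope from the sealed slope to get fluorescence per nanomolar product. Standards handle static signal loss, but may leave a delay uncorrected.

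If rates turn downward, repeat the whole range under matching conditions with a fluorescent end label and no quencher. Stop the reactions early, resolve them on a urea gel, and multiply each ligated fraction by its substrate concentration. Consider substrate inhibition only if that amount falls as well. High wells that start promptly and match the gel can join the fit.

Finally, convert the accepted initial slopes to rates, fit v = Vmax[S]/(Km + [S]), and divide Vmax by the enzyme concentration for kcat. Check that both estimates survive removing the highest retained concentration. In your thesis, explain the exclusions and say that kcat is extrapolated. Should Km turn out near or above the limit, use gel time courses instead.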